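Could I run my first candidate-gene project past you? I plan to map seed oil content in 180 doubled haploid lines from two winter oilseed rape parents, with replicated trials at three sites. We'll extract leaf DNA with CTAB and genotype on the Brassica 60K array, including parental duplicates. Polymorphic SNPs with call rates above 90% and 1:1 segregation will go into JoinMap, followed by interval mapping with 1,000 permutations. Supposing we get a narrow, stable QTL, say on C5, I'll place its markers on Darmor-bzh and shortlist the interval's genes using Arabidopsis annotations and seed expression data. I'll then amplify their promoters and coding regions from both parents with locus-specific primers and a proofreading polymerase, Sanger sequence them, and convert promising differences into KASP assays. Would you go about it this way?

Each doubled haploid line carries a fixed mosaic of two parental genomes, so the mapping itself is well founded. Microspore culture can favour certain alleles, and the 1:1 filter may consequently leave gaps, but that would chiefly hide other QTL without undermining a stable one. Array probes can bind both A and C subgenomes, although linkage to neighbouring markers should expose most misplacements. Weather during seed filling affects oil content, which the three sites address.

The harder step comes when the interval is transferred to Darmor-bzh. A developing seed makes oil using the genes inherited from these particular parents, whose chromosomes need not match the reference. In oilseed rape, related A and C chromosomes sometimes pair at meiosis and exchange segments. Together with ordinary insertions and deletions, this leaves cultivars differing in gene presence and copy number. One parent could lack part of C5, carry an A5 segment in its place, or possess a gene absent from Darmor-bzh. Any of these could alter oil accumulation and map as a clean QTL.

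The proposed workflow would largely miss such a cause. Markers within a deletion fail in about half the lines and would be removed by the call-rate filter, while flanking markers would still locate the peak. A gene missing from the reference would never reach the shortlist. Locus-specific primers facing a deleted target would give an apparent PCR failure, and a duplicated target could give a normal Sanger trace. Meanwhile, harmless SNPs nearby would yield KASP assays that track oil content convincingly through linkage alone, lending support to the wrong gene.

The mapping should proceed as planned, with one addition before shortlisting: sequence both parents with long reads, and compare their assembled C5 intervals and corresponding A5 regions for gene content and copy number. Structural variation may not explain this particular QTL, but confidence is fairly high that the risk in this crop justifies checking before investing in individual candidates.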